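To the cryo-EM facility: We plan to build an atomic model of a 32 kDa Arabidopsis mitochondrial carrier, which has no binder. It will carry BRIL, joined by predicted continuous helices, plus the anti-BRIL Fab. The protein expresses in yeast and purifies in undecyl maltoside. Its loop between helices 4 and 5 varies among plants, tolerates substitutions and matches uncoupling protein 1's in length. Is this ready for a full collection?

Reply: Your particles would be oriented by an attachment, while the information you want lies across a joint from it. Any play in such a joint leaves the attachment sharp and smears its partner during averaging. Here the joints are the BRIL junctions, which can bend despite the prediction. That is probably why even careful fusions can give maps too coarse to build, and yours could too.

Before booking, try borrowing a binding site. Uncoupling protein 1 shares your fold and has a published nanobody against that loop. Superpose its complex on your model and transplant the whole segment, about 20 residues, in register and without linkers. Copy the nearby residues that support the loop or touch the nanobody. Adapt the nanobody's framework to bind NabFab, a universal anti-nanobody Fab, and add the elbow-stiffening anti-Fab nanobody.

This can resolve side chains, though the evidence comes from one carrier. Compare expression and transport with wild type, confirm that all four components coelute, and request a pilot that we can judge by the carrier's own helices.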